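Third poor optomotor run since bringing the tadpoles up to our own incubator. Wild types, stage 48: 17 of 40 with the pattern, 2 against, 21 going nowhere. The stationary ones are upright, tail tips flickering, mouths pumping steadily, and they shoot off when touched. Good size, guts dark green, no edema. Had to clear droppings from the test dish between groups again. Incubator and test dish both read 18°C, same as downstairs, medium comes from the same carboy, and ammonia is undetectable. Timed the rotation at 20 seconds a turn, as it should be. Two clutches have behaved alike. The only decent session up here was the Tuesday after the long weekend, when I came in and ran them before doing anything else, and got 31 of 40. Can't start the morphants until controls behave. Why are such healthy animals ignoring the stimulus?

I think they're too well fed. Dark green guts, droppings in the dish and steady pumping while hovering all describe tadpoles busy filter feeding. Your one good session came after a long weekend and before you'd done anything else, presumably including feeding them. They can evidently see the pattern, since 17 of the 19 that moved went the right way.

I'd work through it in this order:

1. Test feeding first. Split one clutch, move half into clean medium without food for about 24 hours, and feed the rest as usual. Give both fresh containers, so handling matches and the fasted half has no settled food to stir up. Run 20 to 40 of each the next morning, alternating coded groups. If I'm right, the fasted half should return to around 75 to 80%, mostly through fewer stationary animals. If the improvement is partial, try 48 hours, provided your animal protocol allows it.

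2. If fasting makes no difference, look at time of day and lighting, since Tuesday's run was also early. Both halves doing well in the morning would point this way, and you can confirm it by retesting that afternoon. Check that the incubator has the same light cycle as downstairs, and add a lamp on a timer if it's dark inside.

3. Recent disturbance is the other thing you avoided that Tuesday. Move cleaning and medium changes to after testing, and allow 10 to 15 minutes in the test dish before starting the pattern.

If none of that works, raise half a clutch in each location and test them together. It's worth asking now how much and when they were fed downstairs, as the ration may have changed with the move.

Once controls behave in two runs, start the morphants, using the shortest fast that works for every group. Keep recording stationary animals separately, because morphants that eat less could move more than controls and mask a visual defect.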